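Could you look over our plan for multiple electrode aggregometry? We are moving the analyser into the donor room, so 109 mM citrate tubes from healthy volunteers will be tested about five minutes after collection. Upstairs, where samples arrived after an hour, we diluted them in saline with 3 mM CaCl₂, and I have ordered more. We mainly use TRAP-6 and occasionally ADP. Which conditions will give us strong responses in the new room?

A quick run with your old recipe could make normal donors look like weak responders. Calcium boosts aggregation in rested citrated blood, but at five minutes expect its TRAP response to be down by nearly a third. The plain-saline response has no such early dip, so it appears to be the larger one at that point.

For immediate TRAP tests, switch to 154 mM NaCl (9.0 g/L) without calcium. Mix 300 µL of warm diluent with 300 µL of blood, incubate for three minutes at 37 °C, add 20 µL of 1 mM TRAP-6 (32 µM final), and record the area under the curve for six minutes.

Hold the ADP samples for 30 minutes and use your calcium diluent for those. Early ADP responses are low with either solution.

This advice rests on limited healthy-donor evidence, and the mechanism is unknown. Confirm it by testing several donors with both diluents in parallel at five and 30 minutes. Write down every delay, and validate new cutoffs, because those from upstairs belong to the old conditions.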